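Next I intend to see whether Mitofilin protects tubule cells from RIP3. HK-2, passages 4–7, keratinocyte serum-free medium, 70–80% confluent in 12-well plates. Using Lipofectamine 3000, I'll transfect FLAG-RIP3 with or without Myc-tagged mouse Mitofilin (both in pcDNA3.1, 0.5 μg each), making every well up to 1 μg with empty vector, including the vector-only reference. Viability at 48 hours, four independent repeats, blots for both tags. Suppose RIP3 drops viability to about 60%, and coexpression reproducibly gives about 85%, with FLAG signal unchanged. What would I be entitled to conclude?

My first thought is that a second expression plasmid could appear protective simply by reducing RIP3 production. But the RIP3 plasmid dose and total DNA are matched, and FLAG is unchanged. Surviving cells could bias that blot somewhat, but I see little reason to suspect a hidden fall large enough to remove most of the toxicity.

I also wonder whether Mitofilin, as a mitochondrial protein, could raise a metabolic viability signal without saving cells. Going from 60% to 85% would require roughly 40% more signal across the well, and more than that per transfected cell. That seems unlikely as the whole explanation, although a Mitofilin-only well and a direct dead-cell count would check it cheaply.

I would conclude that overexpressed mouse Mitofilin partially protects HK-2 cells against the viability loss caused by RIP3 overexpression, recovering about 25 of the 40 lost percentage points at 48 hours without detectably lowering RIP3. I would not yet claim that the death is necroptosis, that the proteins interact directly, or that endogenous Mitofilin has this role in the kidney.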